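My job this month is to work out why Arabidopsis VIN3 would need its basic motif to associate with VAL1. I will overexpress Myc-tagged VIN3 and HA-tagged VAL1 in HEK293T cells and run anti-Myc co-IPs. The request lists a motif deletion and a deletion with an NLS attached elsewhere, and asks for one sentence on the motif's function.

A quick "needed only for import" would misread the rescue. An attached NLS does bring VAL1 back, but changing one motif residue can wipe out most or all co-IP with VIN3 still nuclear. So I need a mutant that keeps its own import. I'll put alanine in the core's third position, which importin tolerates best, and attach no NLS. After checking nuclear localization by microscopy, I'll repeat the co-IP against wild type with equal inputs. Unchanged recovery would leave my question open. If recovery falls despite good expression, I'll test binding with purified proteins.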